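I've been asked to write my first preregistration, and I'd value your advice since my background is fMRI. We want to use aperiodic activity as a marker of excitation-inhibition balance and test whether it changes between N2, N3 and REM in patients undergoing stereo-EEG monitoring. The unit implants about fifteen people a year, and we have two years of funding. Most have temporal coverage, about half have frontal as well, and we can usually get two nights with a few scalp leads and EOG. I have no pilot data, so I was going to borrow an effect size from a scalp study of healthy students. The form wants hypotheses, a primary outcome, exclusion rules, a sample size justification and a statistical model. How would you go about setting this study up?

I'd design it within patients, around knee frequency, where the spectrum bends. Intracranially, these stages mainly shift the knee, changing straight-line slopes without necessarily changing excitation-inhibition balance.

Justify the sample by feasibility. Allowing for refusals, exclusions and analysis time, expect about 20 people, giving 80% power for a paired standardized effect of about 0.66, or 0.78 allowing for three comparisons. That should cover the N3 knee contrasts, but REM versus N2 is uncertain. Skip the scalp effect size, which may transfer poorly.

- Hypothesize that the knee is lowest in N3 and the knee-model exponent is similar across stages, within a prespecified equivalence margin. Keep excitation-inhibition balance as an indirect interpretation of the exponent.
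- Make the primary outcome knee frequency from 1–45 Hz fits in bipolar lateral temporal gray matter channels. Make frontal channels and exponents secondary, including 30–45 Hz, which avoids spindles but needs a low noise floor.
- Exclude seizure onset and lesional contacts, epochs with spikes or arousals, and two hours either side of seizures. Flag out-of-range knees. Require ten clean minutes per stage, scored blind to the fits, and add chin EMG for REM.
- Average to one value per patient and stage across nights, then fit stage as a fixed effect with a random patient intercept and Holm-corrected contrasts. Like voxels, contacts aren't independent subjects.

Record at least 48–72 hours after implantation and log medication tapering. The knee pattern isn't settled, so before registering, check your fits on the open MNI intracranial sleep atlas, which can stand in for pilot data.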